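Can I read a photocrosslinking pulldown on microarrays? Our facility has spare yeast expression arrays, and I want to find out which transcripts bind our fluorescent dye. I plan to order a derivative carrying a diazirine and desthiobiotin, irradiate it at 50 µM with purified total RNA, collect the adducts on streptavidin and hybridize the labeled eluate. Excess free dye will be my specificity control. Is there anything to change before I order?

Best answer: Order a small terminal alkyne in place of the desthiobiotin. That tag or its linker seems to touch RNA weakly, and irradiation fixes those contacts. The resulting background enters your eluate before any detector sees it, and can bury real binders even when free dye competes.

Irradiate first, attach desthiobiotin azide by copper-catalyzed click chemistry, and then capture. Accept losing about half the material. Score each spot against a matched diazirine-alkyne lacking the dye. Evidence comes from one bacterial ligand–RNA pair, so check unrelated transcripts by RT-qPCR before using arrays.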